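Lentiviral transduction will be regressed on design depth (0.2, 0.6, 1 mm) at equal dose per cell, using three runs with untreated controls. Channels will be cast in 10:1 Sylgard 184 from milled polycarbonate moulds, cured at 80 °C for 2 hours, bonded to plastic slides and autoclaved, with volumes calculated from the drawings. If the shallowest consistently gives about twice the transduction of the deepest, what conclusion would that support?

A consistent twofold difference would support the conclusion that shallower channels transduce more efficiently at the same dose per cell. The vector is more concentrated and starts closer to the cells, so more of it arrives before it decays.

Cast depths will differ slightly from the drawings, because Sylgard 184 shrinks by roughly 1 to 2% when cured warm, with little more on autoclaving. That is about 2 to 4 µm in the shallowest channel, and a similar proportion in the others, so the fivefold depth range is preserved. Volume errors of a few percent cannot produce a doubling. Design depths will therefore be used in the regression as planned.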